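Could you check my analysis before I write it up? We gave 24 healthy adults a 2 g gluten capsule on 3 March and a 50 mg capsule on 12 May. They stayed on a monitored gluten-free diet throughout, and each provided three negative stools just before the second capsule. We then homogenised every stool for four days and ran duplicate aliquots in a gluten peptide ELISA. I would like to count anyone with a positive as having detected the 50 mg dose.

Go ahead and credit those positives to the 50 mg capsule. Count the participants with at least one positive from about 12 to 72 hours after taking it, divide by the number who provided stool in that period, and give a binomial confidence interval. List any positives outside that period separately, with their times.

The design that needs more care is one in which a small dose follows a gram dose by only a week or so. Peptides from the large dose are shed intermittently and can return after several negative days, at concentrations like those from 50 mg. In that design, even three negative stools would not establish clearance, and a positive that fitted the timing of both doses would be indeterminate.

Your capsules were ten weeks apart. The end of excretion after 2 g is not well defined, but ten weeks is far beyond even a cautious two-week wait. The March dose is not a plausible source of the May positives, so you need neither an indeterminate category nor a carryover correction.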